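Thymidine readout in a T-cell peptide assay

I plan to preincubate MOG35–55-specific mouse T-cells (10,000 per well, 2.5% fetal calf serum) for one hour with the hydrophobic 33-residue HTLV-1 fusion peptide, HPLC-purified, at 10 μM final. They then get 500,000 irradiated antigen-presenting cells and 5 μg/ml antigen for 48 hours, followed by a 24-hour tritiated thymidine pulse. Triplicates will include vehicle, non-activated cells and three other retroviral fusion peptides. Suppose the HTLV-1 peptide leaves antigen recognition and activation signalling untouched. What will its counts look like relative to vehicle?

The T-cell's most vulnerable period is the first hour, when few cells share a 10 μM dose of a membrane-seeking peptide. If insertion caused lasting leakage, cells would die before meeting antigen, and low counts would mimic inhibited activation. Halving the counts would require losing roughly half the responders or imposing a comparable growth delay.

Insertion, however, is not the same as lysis. Fusion peptides can disturb bare lipid vesicles, but they generally lack the strongly cationic, amphipathic character of potent cytolytic peptides, and a living cell has a cholesterol-rich membrane that it continually repairs. Even 2.5% serum supplies roughly 10 μM albumin, which, together with lipoproteins and peptide self-association, should reduce the free concentration. HPLC purification also makes toxic synthesis residues less likely, and the vehicle control covers the solvent.

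After that hour, a fiftyfold excess of presenting cells arrives, providing much more membrane to absorb the peptide. Exposure should then decline further through binding and proteolysis. The T-cell recognises antigen, makes interleukin-2 and starts cycling, so by the pulse at 48 to 72 hours it is synthesising DNA well after its peak exposure. The irradiated cells contribute little incorporation. Substantial killing is therefore possible but unlikely, and a viability stain would be needed mainly to interpret an unexpected fall.

With recognition and signalling untouched, the HTLV-1 peptide wells should give about the same counts as activated vehicle wells, near 100% within ordinary triplicate scatter, and far above the non-activated cells.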